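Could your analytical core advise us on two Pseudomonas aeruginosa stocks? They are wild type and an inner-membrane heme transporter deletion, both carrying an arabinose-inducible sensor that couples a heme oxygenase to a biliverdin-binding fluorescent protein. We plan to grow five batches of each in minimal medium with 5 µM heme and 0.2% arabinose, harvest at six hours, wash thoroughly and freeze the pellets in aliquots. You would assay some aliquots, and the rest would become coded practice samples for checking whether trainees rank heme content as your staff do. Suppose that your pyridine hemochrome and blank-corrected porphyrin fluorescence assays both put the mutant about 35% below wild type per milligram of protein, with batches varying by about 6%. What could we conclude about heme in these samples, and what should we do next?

The tempting reading is that the mutant pellets contain less heme, and the first challenge to it is the sensor. Heme oxygenase consumes heme, so unequal sensor activity could create or enlarge the difference. That would matter when attributing the gap to transport or extending it to sensor-free strains. Here, however, staff and trainees will measure the same material, and any heme consumed before freezing is equally absent for both.

Could biliverdin, the fluorescent protein or accumulated porphyrin imitate a heme difference? The hemochrome assay reads the characteristic bands of reduced heme, whereas the fluorescence assay reads porphyrin released by iron removal, with the blank accounting for preexisting fluorescence. An interferent is unlikely to produce the same deficit in both.

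Heme from the medium might cling to the cells, but thorough washing limits this, and whatever remains is part of the sample. Both results also depend on protein normalization, so they do not establish heme per cell. Neither point affects a ranking made on the same per-protein basis.

Finally, the groups might overlap too much for a fair exercise. Setting wild type at 100 puts the mutant at 100 − 35 = 65, a gap far larger than batch variation of about 6%. Batches within a strain may be indistinguishable, but the strains should rarely trade places.

The supported conclusion, with high confidence, is that these mutant pellets contain about 35% less total heme per milligram of protein than these wild-type pellets, whatever the cause. The next step is to code the remaining aliquots and use them as planned, with the staff results as the key. Trainees performing the assays correctly should consistently place wild type above mutant.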